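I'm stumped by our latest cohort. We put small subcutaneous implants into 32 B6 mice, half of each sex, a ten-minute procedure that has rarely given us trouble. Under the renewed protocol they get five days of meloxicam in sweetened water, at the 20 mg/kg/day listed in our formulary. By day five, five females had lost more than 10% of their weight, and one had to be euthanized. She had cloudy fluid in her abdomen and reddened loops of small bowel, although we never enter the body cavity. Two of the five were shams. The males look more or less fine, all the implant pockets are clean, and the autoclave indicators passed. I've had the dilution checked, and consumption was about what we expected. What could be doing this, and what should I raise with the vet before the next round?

The likeliest cause is meloxicam injury to the small bowel, with a perforated ulcer and peritonitis in the mouse you euthanized. Five days at 20 mg/kg/day can injure the gut, even if the formulary lists it, and sick shams with clean pockets point away from the implants. B6 females seem particularly prone to serious illness on it, even with correct mixing and intake.

Call the vet today, since the other four could have ulcers too. I'd raise these points:

- Stop any remaining meloxicam and avoid other NSAIDs or steroids. Give affected mice warmth, fluids and wet food, with buprenorphine if needed.
- Weigh the whole cohort daily and check them twice daily. Agree on endpoints, including a swollen abdomen, black stools, hunching, coldness or continued weight loss.
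- Get a necropsy with histology of the stomach, rolled small intestine and kidneys, which is the most direct test. Gut bacteria in the abdominal fluid would fit perforation.
- Recalculate the dose by cage using actual weights. At 4 mL a day, a bottle mixed for a 28 g male gives a 19 g female nearly 30 mg/kg. An on-target dose wouldn't rule out toxicity.
- Amend the protocol to take meloxicam out of the water. Its half-life in mice is about two hours and they drink mostly at night, so daytime levels are probably too low already, and a weaker bottle would lower them further. For this procedure, I'd use local bupivacaine and meloxicam at 5 mg/kg subcutaneously once at surgery. That may cover only about six hours, so reassess then and the next morning, giving buprenorphine if needed. Buprenorphine with the local block is a good NSAID-free alternative.
- Ask for a review of the formulary entry, and report the adverse event as your committee requires.

If there are no ulcers, look next at enteric infection, particularly if the five shared a cage, using cultures and the room's health reports. If your anesthetic goes in intraperitoneally, needle injury or an irritant batch also deserves a look, especially with tribromoethanol.

Start the next round with a few females on the revised regimen, and flag this cohort's data, since even the healthy-looking mice may have gut inflammation that affects your readouts.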